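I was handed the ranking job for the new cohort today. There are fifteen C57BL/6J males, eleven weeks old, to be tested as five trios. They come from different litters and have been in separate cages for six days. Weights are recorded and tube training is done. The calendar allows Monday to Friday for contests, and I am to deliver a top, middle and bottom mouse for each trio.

These males would know each other only through the tube, so I expect their ranks still to be shuffling on Friday. I will first book six home-cage intrusions per trio, each lasting 30 to 60 minutes, with everyone hosting everyone. Each male's fraction of his pair's defensive time should predict low rank better than attacks or weight. Then I need at least seven tube days and four unchanged round robins. Other labs' experience varies, so I will check our repeat wins against coin flips.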